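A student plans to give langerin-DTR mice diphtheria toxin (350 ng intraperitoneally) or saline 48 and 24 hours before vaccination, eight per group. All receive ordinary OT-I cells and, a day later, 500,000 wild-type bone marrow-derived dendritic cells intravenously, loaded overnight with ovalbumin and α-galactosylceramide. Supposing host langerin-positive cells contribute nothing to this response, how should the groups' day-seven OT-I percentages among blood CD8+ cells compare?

Diphtheria toxin kills the host's langerin-positive cells because they carry an introduced high-affinity receptor. Might it also harm the vaccine or the responding T cells? Both have only the ordinary mouse receptor, making them at least roughly a thousandfold less sensitive, and the same applies to host NKT cells. Two 350 ng doses are far too small to impair them, and the vaccine arrives a day after the last dose. The injected dendritic cells can therefore present ovalbumin and recruit NKT help normally. If langerin-positive cells contribute nothing, both groups should show strong OT-I expansion, with similar day-seven percentages apart from ordinary variation between mice.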